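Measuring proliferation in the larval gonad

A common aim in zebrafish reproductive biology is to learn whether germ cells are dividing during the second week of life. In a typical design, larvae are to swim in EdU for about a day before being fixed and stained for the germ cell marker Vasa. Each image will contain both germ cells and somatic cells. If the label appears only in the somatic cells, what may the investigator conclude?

The image shows that EdU entered the animal and that detection worked. It does not establish germ cell quiescence, because these cells can multiply without labeling. The reason is unsettled, and raising the dose may not help.

Two further measurements address the question. The first is a count of germ cells through whole gonads at 8, 10, 12 and 14 days. The second is staining of unexposed larvae for Vasa and phospho-histone H3 (pHH3). With tyramide amplification and scoring of nucleus-wide signal, pHH3 can mark about half of wild-type germ cells at day 10, enough to compare groups. Far fewer stain at day 8, so ages must match, and the percentage serves only as a relative index.

Laboratories differ in their results, and each should test its own protocol. Expose about ten wild types from day 10 to day 11, with vehicle-only controls, and count germ cells in untreated siblings on days 10 and 12. Retain EdU if germ cells label reliably. If they increase without labeling, adopt pHH3 and counts.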